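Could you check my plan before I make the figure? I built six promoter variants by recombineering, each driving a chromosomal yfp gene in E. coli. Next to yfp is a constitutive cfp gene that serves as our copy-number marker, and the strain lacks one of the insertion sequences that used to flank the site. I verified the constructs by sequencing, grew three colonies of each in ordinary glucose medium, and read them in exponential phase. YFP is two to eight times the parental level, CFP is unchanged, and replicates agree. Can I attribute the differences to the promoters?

Yes, you can. An unchanged marker becomes misleading when cells have been selected for higher expression of the gene beside it. Selection then enriches rare duplications that contain the useful gene and omit the marker, even when a flanking repeat has been removed. Clones with that history need a direct measurement of the gene's dosage.

Your variants were built deliberately, and making more YFP gives them no advantage in glucose medium. Nothing in your procedure enriched cells with extra yfp copies, so the usual reporter analysis applies.

1. Subtract the medium blank, divide fluorescence by optical density, and subtract the corresponding value for a nonfluorescent strain in each channel.
2. Divide corrected YFP by corrected CFP for each culture, using readings taken at similar densities.
3. Divide that ratio by the mean ratio for the parent.
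4. Plot the three replicates and their mean for each variant.

Label the axis as expression relative to the parental promoter, and give the medium and growth phase in the legend.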